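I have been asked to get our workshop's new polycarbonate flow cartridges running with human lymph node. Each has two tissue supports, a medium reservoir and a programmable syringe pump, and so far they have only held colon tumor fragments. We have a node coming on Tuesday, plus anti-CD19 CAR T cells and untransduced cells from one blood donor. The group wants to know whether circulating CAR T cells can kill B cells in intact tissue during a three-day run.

The mount is my biggest decision. I could borrow the usual collagen sponge sandwich, but lymphocytes wash out of it, probably because they are loosely anchored, and viability suffers. A different cartridge gives me no reason to expect otherwise, so I will use agarose. Its pores sound too small for T cells, yet a few CAR T cells do reach embedded tissue and deplete B cells, whether through gel or through gaps.

1. I will cut four 3 mm cubes per cartridge and use matched fresh pieces to measure cell number, viability and subsets.
2. I will set the four cubes in 300 µL of 0.5% agarose, applied at 40 °C, with no sponges.
3. The solid gel goes between the supports with 10 mL of medium. The pump will push and pull 3 mL at 1 mL/min, resting five seconds between strokes.
4. At 24 hours, I will add CFSE-labeled CAR or untransduced cells to the medium, leaving the gel intact. A 1:1 dose is total tissue cells times B cell fraction, so eight million cells at 25% would need two million.
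5. After another 48 hours, I will dissociate two cubes for Annexin V/DAPI flow cytometry with lineage markers, and section two.
6. I will calculate retention as tissue cells divided by tissue plus medium cells, and normalize viability and subsets to fresh values.
7. I will judge killing by live B cells relative to the untransduced cartridge. Entry needs separate scoring in sections, because flow cytometry also counts cells on the surface. I expect labeled cells to be a percent or two at most.

The support for this comes from one laboratory and few samples, and our hardware differs. I will run sponge-mounted pieces alongside on Tuesday to see how much we gain.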